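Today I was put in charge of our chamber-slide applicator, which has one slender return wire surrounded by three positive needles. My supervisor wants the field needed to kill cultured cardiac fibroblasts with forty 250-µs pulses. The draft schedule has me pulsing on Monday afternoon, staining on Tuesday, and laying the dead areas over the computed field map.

All the current converges on that slender cathode. With pulses beyond roughly 100 µs, bubbles could cover it and make my map wrong in either direction. I will substitute a thick rod, recompute the map, and read the threshold at the borders around the thin anodes. Tuesday worries me too, because dead cells lift off and neighbors fill in, raising the apparent threshold. I will stain after 2–4 hours instead. These fixes have a mixed record elsewhere, so I must watch for gas and stain spare chambers at several times.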